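A marker earns the word "specific" against a limited set of alternatives, and may pick out others when the setting changes.

The dye QUMA-1 reports four-stranded RNA structures in human cells. In fixed malaria parasites, however, much of its fluorescence comes from DNA, so the brightness of a whole cell exaggerates the RNA contribution.

Likewise, the Legiolert water test treats brown or cloudy wells as Legionella pneumophila. Other bacteria living in an outlet can give the same appearance, inflating the count until PCR establishes what grew. Both errors come to light through an independent identification.

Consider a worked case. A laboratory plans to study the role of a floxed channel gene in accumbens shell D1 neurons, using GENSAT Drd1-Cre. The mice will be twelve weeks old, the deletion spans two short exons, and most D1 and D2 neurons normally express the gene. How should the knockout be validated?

Here too, one marker defines the target, and anything else it selects will pass under the target's name. D2 neurons correspond to the parasite DNA and the other bacteria, though the mechanisms differ. If they lose the channel, the consequences will be wrongly assigned to D1 cells.

GENSAT Drd1-Cre can remove a floxed transcript from most shell D2 neurons. Early Cre expression may be responsible, and with evidence from only one gene, each allele needs checking. Run multiplex in situ hybridization for the target, Drd1 and Drd2 on conditional, Cre-negative and germline-null tissue together. Cre-negative animals define normal expression. The null defines complete loss, since even a probe aimed at deleted exons can score about a fifth of null cells positive. Fix thresholds on these references and score blind. From the positive fractions, calculate (conditional − null)/(Cre-negative − null) for each type. Selective deletion should leave almost nothing in D1 cells and almost 100% in D2 cells.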